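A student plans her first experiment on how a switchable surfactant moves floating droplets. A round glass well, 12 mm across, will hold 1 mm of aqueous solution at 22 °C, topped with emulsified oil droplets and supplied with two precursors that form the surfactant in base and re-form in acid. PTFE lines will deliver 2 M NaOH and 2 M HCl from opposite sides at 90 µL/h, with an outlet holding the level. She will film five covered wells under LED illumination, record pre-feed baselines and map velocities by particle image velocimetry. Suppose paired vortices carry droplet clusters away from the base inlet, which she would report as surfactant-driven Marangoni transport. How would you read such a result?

Surfactant formed near the base inlet should lower the surface tension there and drive the surface outward, with return currents forming paired vortices. The supposed result fits that mechanism, but almost any localised push in a round well can produce the same pattern.

Pumping alone is a weak rival. A feed of 90 µL/h across a section of about 12 square millimetres gives roughly 2 µm/s, although speeds will be higher beside the inlet. Covers and LED lighting limit evaporation and heating, and the baselines would reveal any remaining drift.

Those baselines cannot capture forces that begin with the feed. The well holds only about 113 µL, so it receives its own volume of concentrated reagents in roughly 40 minutes. The NaOH is about 8% denser than water, enough to drive appreciable convection even at 1 mm depth. Simple sinking should draw the surface toward the base inlet, so outward motion favours the surfactant explanation. However, the acid feed and accumulating salt complicate that circulation. Neutralisation also releases roughly 3 mW, which could drive thermal Marangoni flow away from wherever the reagents meet. Finally, strong base may change the surface activity of the emulsifier or of acidic impurities in the oil. All of these could recur in five wells without any switchable surfactant forming.

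The result would therefore show feed-driven transport, plausibly caused by the surfactant, but with a real risk of misattribution. One addition is warranted: run matched wells with the same droplets and acid and base feeds, omitting the less surface-active precursor so that the surfactant cannot form while the interface changes as little as possible. If the outward flow disappears, reverses or weakens greatly, she can report surfactant-driven Marangoni transport with reasonable confidence. If it persists at similar speed, the vortices should not be credited to the switchable surfactant.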